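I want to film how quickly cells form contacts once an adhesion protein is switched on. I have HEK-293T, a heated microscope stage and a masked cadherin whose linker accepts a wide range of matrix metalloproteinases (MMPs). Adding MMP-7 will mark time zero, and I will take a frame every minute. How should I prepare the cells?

Your clock assumes that the trigger first arrives when you pipette it. A culture that has its own supply responds early, leaving the deliberate dose little to accomplish. Some rhinoceros stem cells need no second dose of the growth factor BMP4 to become germ-cell precursors, possibly because the preceding stage provides enough.

In your dish, cells could uncover the cadherin before filming, making contacts appear largely independent of the switch.

HEK-293T makes MMP-2, -11, -15, -16 and -17 and can nearly fully activate a linker like yours. Findings are inconsistent across labs, so first compare enzyme-free adhesion with a length-matched 3C protease linker. If the MMP version sticks more than the 3C version (both will show some adhesion from the cells' own cadherins), use cells with all five genes deleted, which can eliminate the background. Use them on both sides of the contact, since neighbours may cut too. As a stopgap, titrate marimastat from transfection onward, choose the lowest nontoxic dose at which background plateaus, and wash it out just before digestion, expecting some cadherin to be active already.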